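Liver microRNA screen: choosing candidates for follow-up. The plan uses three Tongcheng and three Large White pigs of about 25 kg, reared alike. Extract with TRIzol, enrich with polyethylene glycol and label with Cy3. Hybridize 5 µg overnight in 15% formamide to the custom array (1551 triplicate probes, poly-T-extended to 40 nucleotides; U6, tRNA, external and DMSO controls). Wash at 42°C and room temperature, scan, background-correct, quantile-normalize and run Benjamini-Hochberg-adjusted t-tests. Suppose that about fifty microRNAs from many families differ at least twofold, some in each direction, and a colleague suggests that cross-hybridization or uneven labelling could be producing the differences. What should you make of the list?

Each proposed artefact can be judged by the pattern it would produce. Cross-hybridization is plausible for short targets under moderately permissive conditions, particularly among relatives such as the let-7 family that differ by one or two bases. One abundant, changing microRNA could make several related probes appear to change. However, both breeds meet the same probes and washes, so cross-hybridization generally needs a real RNA difference to generate a differential signal. Explaining fifty hits across many families would require extensive binding between unrelated sequences, which is much less likely. The realistic consequence is some misassignment or double counting within families.

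Uneven labelling has two forms. A sample that labels poorly overall gives a dimmer array, which quantile normalization largely corrects. Sequence-dependent labelling makes some microRNAs brighter than others, but that bias largely cancels when the same sequence is compared between breeds, and using Cy3 throughout removes any imbalance between dyes. To create this list, efficiency would have to vary twofold with breed, in opposite directions for different sequences, consistently across animals. That is unlikely unless the breeds were processed separately, and the external controls and raw intensity distributions provide a check.

Three pigs per breed also give imprecise estimates, so the effects that pass selection will tend to be somewhat overstated and smaller ones will be missed. With triplicate spots summarized to one value per pig, this is an acceptable limitation for a screen.

The list is therefore a reasonable set of candidate differences in liver microRNA abundance between these breeds at about 25 kg, and neither suggested artefact is likely to explain most of it. Follow-up should favour candidates with low adjusted p-values, signals well above background and agreement across animals, drawn from several families and both directions. RT-qPCR that distinguishes close relatives can then establish which members change.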